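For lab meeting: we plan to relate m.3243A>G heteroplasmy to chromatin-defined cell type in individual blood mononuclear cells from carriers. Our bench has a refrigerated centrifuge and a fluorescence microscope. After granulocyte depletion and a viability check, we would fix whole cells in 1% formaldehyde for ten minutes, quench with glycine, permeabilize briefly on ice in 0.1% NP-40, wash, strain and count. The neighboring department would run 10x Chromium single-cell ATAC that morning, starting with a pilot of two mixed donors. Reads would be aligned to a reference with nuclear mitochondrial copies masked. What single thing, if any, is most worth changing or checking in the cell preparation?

Your preparation has to keep mitochondrial DNA inside its cell of origin while letting transposase reach the chromatin. A standard nuclei isolation would discard most of it, but you are fixing whole cells and permeabilizing gently with NP-40 alone, which suits this purpose. Ten minutes in 1% formaldehyde followed by quenching should also preserve enough accessibility to distinguish the main blood lineages.

The most misleading outcome would be leakage of mitochondrial DNA between cells. That would pull every cell toward the sample average and could hide a lineage that has selected against the variant. Fixation limits this, and your two-donor pilot measures it directly, because homoplasmic differences reveal one donor's molecules in the other's cells. This does require different maternal lineages, which matters because carriers are often recruited through families.

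Low coverage could also make cells with few mitochondrial genomes appear to have zero or very high heteroplasmy. However, the pilot will show depth at position 3243 for each cell type before you commit further samples, and masking nuclear copies prevents genuine reads from being lost to ambiguous alignment. Excessive permeabilization or harsh washing would show up in those same depth and mixing results. A mitochondrial stain on your microscope would add little, since it would establish neither whose DNA a cell contains nor whether it can be sequenced.

Granulocytes and dying cells could contribute free DNA, while clumps could create false intermediate heteroplasmy. Depletion, the viability check and straining address these, and the donor mixture also estimates the remaining doublet rate.

I see no preparation risk that warrants a change or an extra bench check. Go ahead with the pilot as planned, using two donors with distinguishable mitochondrial haplotypes.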